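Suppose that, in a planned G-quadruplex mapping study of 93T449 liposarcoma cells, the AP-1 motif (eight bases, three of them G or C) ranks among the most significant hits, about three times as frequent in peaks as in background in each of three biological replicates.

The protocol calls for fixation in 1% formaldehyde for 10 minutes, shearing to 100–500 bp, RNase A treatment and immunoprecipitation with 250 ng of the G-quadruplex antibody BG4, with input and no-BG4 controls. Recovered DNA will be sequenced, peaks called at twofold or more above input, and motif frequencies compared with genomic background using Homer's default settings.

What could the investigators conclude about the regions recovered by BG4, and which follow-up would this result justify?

BG4 recovers crosslinked chromatin fragments containing folded G-quadruplexes, together with a few hundred bases of surrounding DNA. Motif analysis therefore reveals which sequences lie near those structures.

Since quadruplex regions are GC-rich, could base composition alone produce the hit? Homer matches background to the peaks for GC content by default. Moreover, this motif is only about 38% GC, so GC-rich sequence would not favour it by chance. Composition cannot reasonably explain a threefold enrichment in all three replicates.

The investigators can conclude that BG4-recovered regions are reproducibly enriched for AP-1 recognition sites, consistent with quadruplexes occurring in active regulatory DNA that AP-1 may use. This is an association, and does not establish that AP-1 occupies the sites or binds the quadruplex itself.

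The result justifies ChIP-seq or ChIP-qPCR for AP-1 subunits, such as JUN and FOSL1, in 93T449 cells to test occupancy at BG4 peaks. Sequential ChIP with BG4 could then test whether the factor and the folded structure occur on the same fragments.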